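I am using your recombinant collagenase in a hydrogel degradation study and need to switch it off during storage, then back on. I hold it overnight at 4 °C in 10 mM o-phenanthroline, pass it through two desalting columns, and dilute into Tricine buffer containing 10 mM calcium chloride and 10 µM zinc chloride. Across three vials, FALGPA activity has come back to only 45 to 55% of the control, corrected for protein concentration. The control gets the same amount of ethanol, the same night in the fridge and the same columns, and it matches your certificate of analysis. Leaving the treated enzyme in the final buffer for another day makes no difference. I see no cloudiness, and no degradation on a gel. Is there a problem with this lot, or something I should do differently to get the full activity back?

The lot is very unlikely to be at fault, since your control matches the certificate. The likeliest cause is the phenanthroline. Overnight treatment can permanently inactivate part of a clostridial collagenase sample, possibly by distorting the zinc site, without cloudiness or changes on a gel. EDTA inhibition can be reversible, but this may not hold for every collagenase, so test one vial first.

1. Hold it overnight at 4 °C in 10 mM EDTA without calcium. Desalt, incubate for 30 minutes in your final buffer and compare with your control. Keep both calcium and zinc, since calcium helps stabilise the zinc site. Also assay with EDTA present, because some activity may persist during storage.
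2. To check for incomplete reloading or, less likely, chelator carryover, titrate zinc into treated enzyme and control at 2, 10, 25 and 50 µM, and assay after an hour. This matters especially if your enzyme concentration approaches 10 µM. Tricine also binds zinc, but excess zinc inhibits, so expect an optimum.
3. If EDTA is no better, try 1 to 2 mM phenanthroline for 15 minutes, two hours and overnight, checking inhibition and recovery. Keep 10 mM calcium chloride present throughout, including in the columns, and collect straight into buffer containing zinc. Size exclusion would reveal soluble aggregates.

If you only need to pause the enzyme before it meets the hydrogel, skip chelation and snap-freeze single-use aliquots in calcium-containing buffer for storage at −80 °C, checking one after thawing. If you need the chemical switch, full recovery may not be achievable, so dose by measured activity and confirm the match on your hydrogel.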